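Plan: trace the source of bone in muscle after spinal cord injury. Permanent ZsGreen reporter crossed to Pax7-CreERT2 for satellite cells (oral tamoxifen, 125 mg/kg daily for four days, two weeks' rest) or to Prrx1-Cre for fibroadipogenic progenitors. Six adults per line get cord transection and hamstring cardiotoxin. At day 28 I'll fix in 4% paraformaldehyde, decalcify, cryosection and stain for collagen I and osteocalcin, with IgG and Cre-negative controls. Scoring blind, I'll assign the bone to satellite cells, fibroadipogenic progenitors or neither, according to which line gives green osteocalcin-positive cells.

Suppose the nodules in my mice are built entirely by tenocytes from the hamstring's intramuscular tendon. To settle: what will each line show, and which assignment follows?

Cre tracing identifies a source cleanly when the driver has been active in only one of the candidate populations. Pax7-CreERT2 largely meets that condition, because an adult tamoxifen pulse marks satellite cells within muscle. Incomplete recombination could hide a small contribution, but this regimen should label enough cells to reveal a major one.

Prrx1-Cre was developed to target embryonic limb bud mesenchyme. Using it to identify fibroadipogenic progenitors assumes that no other descendants of that mesenchyme are available to make bone. The hamstring does not meet that condition. The driver is constitutive and the reporter permanent, so tenocytes and periosteal cells are extensively labelled long before injury. IgG and Cre-negative controls cannot expose this, because both the staining and the recombination are genuine.

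With tenocyte-built nodules, the Pax7 line will show green regenerated muscle fibres around unlabelled osteocalcin-positive cells, while the Prrx1 line will show green osteocalcin-positive cells throughout the bone. The rule will therefore wrongly assign the bone to fibroadipogenic progenitors, although the correct answer is neither. The result supports only an origin in the limb mesenchymal lineage. Separating the candidates requires adult labelling before injury with a tendon driver such as Scx-CreERT2, alongside an inducible progenitor driver checked for tendon labelling.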